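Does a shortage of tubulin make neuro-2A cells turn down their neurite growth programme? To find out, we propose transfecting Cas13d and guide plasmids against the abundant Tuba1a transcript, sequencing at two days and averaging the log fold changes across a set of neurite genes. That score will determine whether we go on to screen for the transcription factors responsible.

Each fold change combines the effect of tubulin loss with any disturbance from the targeting enzyme. Averaging across genes reduces random noise but preserves a shared bias, so side effects can produce a convincing programme score.

We therefore need to limit them before sequencing. In neuro-2A, DjCas13d typically affects hundreds of other genes when silencing something abundant, and normal rRNA offers no assurance. Since hfCas13d affects far fewer at similar depletion, it becomes the default.

That ordering varies by laboratory, which makes a local test necessary. Pair each enzyme and its own direct repeat with matching Tuba1a and non-targeting spacers, at least in triplicate, adding mCherry as a separate untargeted gene. After 48 hours, compare target qPCR and fluorescence with each enzyme's control. Sufficient knockdown and no extra dimming keep hfCas13d in place. Any other outcome calls for RNA-seq of both before switching.

Some bias may remain even then, so the signal must also appear without Cas13. We will launch the transcription-factor screen only if Tuba1a siRNA reproduces the key neurite changes.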